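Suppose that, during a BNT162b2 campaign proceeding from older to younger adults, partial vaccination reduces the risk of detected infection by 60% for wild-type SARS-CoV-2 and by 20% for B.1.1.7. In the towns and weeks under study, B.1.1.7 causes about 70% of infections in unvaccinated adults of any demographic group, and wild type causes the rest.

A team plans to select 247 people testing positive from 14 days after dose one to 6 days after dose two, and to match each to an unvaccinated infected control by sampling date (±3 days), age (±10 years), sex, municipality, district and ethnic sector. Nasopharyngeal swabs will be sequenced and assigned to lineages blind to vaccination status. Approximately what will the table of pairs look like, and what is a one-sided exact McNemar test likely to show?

McNemar's test uses only discordant pairs, asking whether B.1.1.7 occurs more often in the vaccinee alone than in the control alone. Vaccination leaves 0.70 × 0.80 = 0.56 parts B.1.1.7 and 0.30 × 0.40 = 0.12 parts wild type, so about 82% of vaccinated cases carry B.1.1.7, against 70% of controls.

The rollout could leave vaccinees a few years older than their matches. That would bias the comparison only if age predicted lineage, and here the share is 70% in every demographic group. Treating pair members as independent gives these approximate counts.

| | Control B.1.1.7 | Control wild type |
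|---|---|---|
| Vaccinee B.1.1.7 | 142 | 61 |
| Vaccinee wild type | 31 | 13 |

The discordant pairs split about 61 to 31, giving an odds ratio near 2 and a one-sided exact p of roughly 0.001. Actual counts will vary, but roughly nine in ten such studies or more would reach significance at 0.05, correctly indicating weaker protection against B.1.1.7.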